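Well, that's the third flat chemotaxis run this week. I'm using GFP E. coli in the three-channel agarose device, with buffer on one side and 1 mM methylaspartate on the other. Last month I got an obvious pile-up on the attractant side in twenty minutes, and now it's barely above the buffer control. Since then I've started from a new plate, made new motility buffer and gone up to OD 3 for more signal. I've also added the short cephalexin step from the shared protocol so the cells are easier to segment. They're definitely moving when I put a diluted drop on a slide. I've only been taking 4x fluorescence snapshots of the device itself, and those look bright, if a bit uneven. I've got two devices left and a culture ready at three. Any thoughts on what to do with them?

My best bet is OD 3. That many cells can exhaust oxygen within minutes and slow down in the channel, then revive in a diluted drop. The uneven brightness could also be sticking or clumping. Cephalexin can strongly increase clumping in strains expressing the adhesin Antigen 43, even when diluted cells swim normally. A 4x snapshot won't distinguish these.

Use the first device to repeat last month's conditions, with the old density and harvest OD, no cephalexin, and the old buffer if you have it. Otherwise, check the new buffer's pH and recipe, especially EDTA and the energy source. Allow the usual time for the gradient to form. Take ten-second movies inside the channel at 20x or 40x, on loading and at twenty minutes.

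Meanwhile, seal undiluted treated and untreated cells at both densities under coverslips, and inspect them after twenty minutes, away from bubbles. Slowing only at OD 3 implicates density, while clumping only in treated cells implicates cephalexin. In that case, drop the step, or if you need long cells later, try a Δflu strain, which lacks Antigen 43.

If the first device works, use the second for cephalexin at the old density, raising the exposure for signal. If it's flat with poor swimming, remake the buffer first. If it's flat with good swimming, check the gradient in that device with fluorescein, and save the last one for fresh methylaspartate and a culture from the old plate or freezer stock, checked for ring formation on soft agar.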